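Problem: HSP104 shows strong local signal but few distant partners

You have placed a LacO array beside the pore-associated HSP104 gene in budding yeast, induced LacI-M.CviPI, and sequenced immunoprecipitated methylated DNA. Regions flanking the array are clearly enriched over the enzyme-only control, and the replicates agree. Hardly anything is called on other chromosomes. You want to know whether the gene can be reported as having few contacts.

Check placement first by measuring from the array to the nearest Mlp1 peak in both directions. Within roughly 3 kb, an array can miss most distant partners, sometimes over nine in ten, probably because pore attachment limits its movement. Flanking enrichment stays strong regardless, so it cannot rule this out. Reinsert the array 7–9 kb from the nearest peak and repeat under identical conditions. That window is a practical guide rather than a proven optimum. A large rise points to a placement effect. Give each count with its anchor distance.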